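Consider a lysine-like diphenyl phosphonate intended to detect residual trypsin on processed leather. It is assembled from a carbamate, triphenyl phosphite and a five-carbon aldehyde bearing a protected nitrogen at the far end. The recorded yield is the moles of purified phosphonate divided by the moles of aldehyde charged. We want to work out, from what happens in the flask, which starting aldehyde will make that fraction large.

Choose 5-azidopentanal. Product forms only when the aldehyde is free to make an imine with the carbamate, which the phosphite then attacks. A Boc-protected NH competes by closing a six-membered ring. A second Boc should prevent this, yet yields stay at or below 5%, possibly because the Lewis acid removes it. An azide offers no such NH, so expect about 60–70%, and check this thinly supported figure with a pilot.

For this phosphite, use copper(II) triflate in dichloromethane, then recover the amine with polymer-supported triphenylphosphine in moist THF. Handle the potentially explosive aldehyde in small, shielded batches, free of inorganic azide, without distillation.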